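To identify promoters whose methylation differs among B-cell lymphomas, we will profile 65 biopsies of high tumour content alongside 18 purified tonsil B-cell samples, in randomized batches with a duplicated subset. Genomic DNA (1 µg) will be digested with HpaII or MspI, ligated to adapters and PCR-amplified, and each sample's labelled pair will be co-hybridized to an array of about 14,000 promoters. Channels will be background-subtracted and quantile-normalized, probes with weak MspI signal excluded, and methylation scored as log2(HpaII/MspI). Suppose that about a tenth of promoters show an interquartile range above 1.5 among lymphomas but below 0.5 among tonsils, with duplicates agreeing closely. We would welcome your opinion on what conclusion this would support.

The natural reading is that roughly 1,400 promoters differ substantially in methylation from one lymphoma to another while remaining comparatively constant among normal tonsil samples. An interquartile range above 1.5 means that the HpaII/MspI ratio differs by nearly threefold or more between the lower and upper quartiles, compared with less than about 1.4-fold in tonsils. A few unusual cases could not produce that spread.

The alternative most worth considering is genetic variation, since lymphomas carry gains and losses that change how much promoter DNA reaches the array. To mimic methylation, however, these would have to affect the HpaII channel differently from the MspI channel. Both enzymes recognize CCGG and both digests come from the same DNA, so a change in copy number scales the two signals together and largely cancels in the ratio. Fragments lost through homozygous deletion or a destroyed restriction site give weak MspI signal and are excluded. Close duplicates and randomized batches also make processing noise an unlikely source, and high tumour content limits the contribution of other cells.

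The straightforward reading therefore holds. The result would support the conclusion that about a tenth of the promoters surveyed vary markedly in methylation among these lymphomas, at the HpaII sites assayed, well beyond the variation among normal B-cell samples. These promoters are a sound set to take forward for comparison with lymphoma subtype and gene expression.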